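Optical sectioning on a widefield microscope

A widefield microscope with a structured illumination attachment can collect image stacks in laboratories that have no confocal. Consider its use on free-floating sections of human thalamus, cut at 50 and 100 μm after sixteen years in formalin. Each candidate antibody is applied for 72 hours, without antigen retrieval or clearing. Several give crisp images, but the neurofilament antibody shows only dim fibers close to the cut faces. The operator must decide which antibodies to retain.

Retain the neurofilament antibody until it has been tested with repeated applications. In brain fixed for years, dim surface labeling resembles epitope loss, yet one or two further rounds of fresh primary often rescue it. The antibody may become depleted or diffuse slowly through cross-linked tissue. Whatever the microscope, a longer exposure cannot reveal fibers that carry no label.

Allow about eleven days, and use adjacent sections, including the longest-fixed specimen and no-primary controls.

1. Place the sections in phosphate-buffered saline under a 30-watt ultraviolet lamp for 18–24 hours. This lowers the autofluorescence that conceals weak labeling.
2. Permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum and block for two hours.
3. Apply primary in blocking solution at an ordinary dilution, such as 1:200–1:250, and shake for 72 hours at 4 °C.
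4. Exchange the solution for newly diluted primary every 72 hours, producing sets with one, two and three rounds. Expect a difficult antibody to need two at 50 μm and three at 100 μm.
5. Wash and apply secondary for two hours at room temperature. Give 100 μm sections a second application of fresh secondary.
6. Acquire stacks with fixed illumination, exposure and processing, and plot background-subtracted intensity against depth.

A central trough points to incomplete penetration, while a continuous fall away from the objective points to optical loss. Adopt the fewest rounds that show properly shaped fibers evenly through the section. If three are insufficient, change to another neurofilament antibody.

The evidence for this procedure is largely qualitative and rests mostly on 50 μm sections, so confirm each antibody at 100 μm. Greater thicknesses are untested. It is also unknown whether more concentrated antibody or one equally long incubation would do as well.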